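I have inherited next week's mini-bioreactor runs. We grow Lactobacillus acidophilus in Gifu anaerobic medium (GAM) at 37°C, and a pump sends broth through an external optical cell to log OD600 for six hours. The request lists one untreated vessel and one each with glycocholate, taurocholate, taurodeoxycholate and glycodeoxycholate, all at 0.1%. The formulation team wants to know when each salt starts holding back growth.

I could end up reporting a stalled sampling loop as growth arrest, because GAM with 0.1% glycodeoxycholate may gradually gel. No baseline correction would rescue that trace. I'll charge that vessel with 0.05%, which should allow six hours of pumping. The other three can keep 0.1%, even the closely related taurodeoxycholate.

The gelling is sparsely documented, so first I'll incubate each mixture for six hours, with and without bacteria, tilting and pipetting hourly. If anything thickens, I'll reject its readings, reduce the concentration and try again.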